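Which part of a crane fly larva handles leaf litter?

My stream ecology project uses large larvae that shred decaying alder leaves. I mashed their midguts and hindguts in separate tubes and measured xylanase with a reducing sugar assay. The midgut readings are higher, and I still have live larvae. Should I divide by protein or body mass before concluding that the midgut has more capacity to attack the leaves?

Use body mass, but change the preparation first. Leaf fragments in the midgut sit inside the peritrophic membrane, and mashing adds wall enzymes that probably never touch them. If hindgut enzymes are mostly luminal, this selectively flatters the midgut, whichever denominator you choose.

Weigh fresh larvae and open each region, membrane included, in cold buffer at its luminal pH. Rinse gently without scraping. Collect the liquid and all leaf fragments in one tube and the wall in another, and only then homogenize. Centrifuge and keep the supernatant. Wash the pellet with protease inhibitors and extract it with mild detergent, because enzymes can cling to food.

Assay both extracts against matching blanks. For each, multiply sugar released per minute by extract volume over assayed volume, and divide by body mass. Add them, sum any hindgut compartments, and compare luminal totals within larvae, listing walls separately.

Support for this comes from limited beetle work, so check what fraction of each region's activity is luminal in your animals. Similar fractions would mean that your original ranking stands.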